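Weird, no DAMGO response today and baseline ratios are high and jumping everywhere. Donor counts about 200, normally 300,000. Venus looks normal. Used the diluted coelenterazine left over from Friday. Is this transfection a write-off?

Probably not. Friday's diluted coelenterazine is much the likeliest culprit, because it oxidises within hours in aqueous buffer. At 200 counts you are essentially dividing one background reading by another, which explains the high, erratic ratios and would hide any DAMGO response. Normal Venus fluorescence says the cells are there and took up DNA.

Dilute fresh substrate from the frozen alcohol stock and add it to a few wells at your usual concentration, typically 5 µM final for coelenterazine h. Wait about five minutes and read the raw donor counts. If you can, include cells or lysate known to contain active luciferase.

- If counts return to the hundreds of thousands, it was the substrate. Carry on with untreated wells, checking vehicle against 10 µM DAMGO before committing to full curves.
- If both your cells and the known positive stay dark, try a new stock vial and check the reader. Confirm that it is in luminescence mode with the right filters and gain, and that any injector is primed and dispensing.
- If the known positive lights up but your cells do not, the donor plasmid was probably omitted, mixed up or degraded, which Venus would not reveal if it is on a separate plasmid. That is the case where you need to retransfect.

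Wells that have already had DAMGO are fine for testing the substrate, but I would not trust them for a fresh concentration curve, even after washing, because the receptors may have desensitised and internalised. If the whole plate was dosed, use spare transfected cells, which are usually still workable up to about 72 hours after transfection. While you check, keep any unused cells in medium in the incubator.

Discard today's low-count readings, since background subtraction will not rescue them. In future, keep small stock aliquots dark at −20 °C or colder, dilute only what you need just before use, and check the counts in one well before adding any drug.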